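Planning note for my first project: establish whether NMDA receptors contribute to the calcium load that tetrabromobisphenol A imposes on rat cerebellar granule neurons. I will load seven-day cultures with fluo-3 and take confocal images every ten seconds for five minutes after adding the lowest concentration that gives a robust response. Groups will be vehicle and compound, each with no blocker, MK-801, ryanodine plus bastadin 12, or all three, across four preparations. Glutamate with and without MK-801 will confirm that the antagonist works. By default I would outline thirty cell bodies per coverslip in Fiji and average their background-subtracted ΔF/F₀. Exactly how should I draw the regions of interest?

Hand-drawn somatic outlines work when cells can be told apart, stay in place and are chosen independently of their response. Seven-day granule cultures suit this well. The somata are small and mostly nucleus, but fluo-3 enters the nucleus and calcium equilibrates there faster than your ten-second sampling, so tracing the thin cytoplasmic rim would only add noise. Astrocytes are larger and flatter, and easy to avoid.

But would calcium entering through NMDA receptors reach those outlines? Many of the receptors sit on dendrites, where a modest influx could be buffered and pumped out locally. If stores supplied most of the somatic rise, MK-801 might leave it unchanged while blocking real entry elsewhere. Your glutamate control would not expose this, since strong stimulation of the whole cell says little about detecting a weaker, local signal. You would risk concluding that the receptors contribute nothing.

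Choose fields and a focal plane that include processes, and draw three masks by fixed rules on pre-addition or transmitted-light images: your thirty somata, neurites clear of cell bodies and glia, and all cellular area. Keep the neurite result separate, because bright somata can dominate the combined signal. Subtract background from a patch free of processes, calculate ΔF/F₀ for each mask, and test the MK-801 effect against matched blocker-only groups across your four preparations.

Thin neurites are dim, so if they too show no block, measure ⁴⁵Ca uptake with and without MK-801 before ruling the receptors out.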